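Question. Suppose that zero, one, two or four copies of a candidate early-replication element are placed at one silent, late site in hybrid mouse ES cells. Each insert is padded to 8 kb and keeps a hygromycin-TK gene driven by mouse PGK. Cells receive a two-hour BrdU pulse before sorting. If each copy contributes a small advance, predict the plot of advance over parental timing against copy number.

Model answer. The zero of this series still contains a functioning promoter. In any dose series, a vehicle with its own activity displaces the starting point and may use up some of the available response. The vehicle here is the marker, since mouse PGK can pull a late domain partway towards early replication, probably by driving elongation through it.

The plot may therefore begin above zero, and could flatten early if the domain can advance only so far. Assuming that it passes through the origin would exaggerate the first copy's contribution. The offset cannot be predicted numerically, because the evidence for it rests on a single locus.

For an interpretable curve, rebuild the series with human PGK, checking the sequence to establish the species. It provides resistance and, unlike mouse PGK, can usually be expected to leave timing where it was. Its transcript must stay short, so include a polyA signal and avoid aiming it into a long gene. Measure the zero-copy line in biological replicates, correcting for the parental difference between homologs. It should show no advance, and if it does show one, excise the marker throughout the series.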